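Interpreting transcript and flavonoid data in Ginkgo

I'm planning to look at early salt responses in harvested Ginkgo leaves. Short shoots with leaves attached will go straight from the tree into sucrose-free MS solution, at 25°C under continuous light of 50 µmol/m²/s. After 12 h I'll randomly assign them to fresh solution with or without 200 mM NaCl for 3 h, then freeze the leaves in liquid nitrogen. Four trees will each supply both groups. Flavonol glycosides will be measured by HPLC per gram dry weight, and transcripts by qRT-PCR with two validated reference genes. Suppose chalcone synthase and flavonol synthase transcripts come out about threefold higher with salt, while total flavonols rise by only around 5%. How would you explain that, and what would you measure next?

Your two measurements operate on different timescales. Transcripts can triple within an hour or two, whereas flavonol glycosides form a large stored pool built up over weeks. New message must also become enzyme before it affects production, so much of your three hours may pass before synthesis increases. As a rough illustration, if normal daily synthesis equals 5% of the pool, even an immediate tripling would add only just over 1% extra in three hours.

That makes me cautious about the 5% itself. Variation between shoots and extractions could easily be that large, and a small change in dry mass from salt uptake or carbohydrate use could contribute. I would look at the paired differences across the four trees before calling it accumulation. These effects matter for a 5% change, but cannot explain a threefold transcript response.

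Cutting and continuous light can also induce these genes. However, both groups share that history, the recovery period and the solution change, so the difference is still attributable to the salt treatment in detached shoots. Carbon shortage in dim light without sucrose might limit later accumulation, but you don't need it, or a translational block, to explain this result.

I would read this as early induction of the flavonol pathway's transcripts, with little change yet in the existing pool. Next, run matched treated and control samples at about 0, 3, 6, 12, 24 and 48 hours, measuring transcripts, individual glycosides and tissue injury. The most direct test of increased synthesis is a pulse of carbon-13-labelled phenylalanine followed by LC-MS, accounting for precursor labelling in each group. Greater incorporation followed by a rising pool would confirm a simple lag. Greater incorporation with a persistently flat pool would suggest increased turnover, while unchanged incorporation would point you towards enzyme activity or precursor supply.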